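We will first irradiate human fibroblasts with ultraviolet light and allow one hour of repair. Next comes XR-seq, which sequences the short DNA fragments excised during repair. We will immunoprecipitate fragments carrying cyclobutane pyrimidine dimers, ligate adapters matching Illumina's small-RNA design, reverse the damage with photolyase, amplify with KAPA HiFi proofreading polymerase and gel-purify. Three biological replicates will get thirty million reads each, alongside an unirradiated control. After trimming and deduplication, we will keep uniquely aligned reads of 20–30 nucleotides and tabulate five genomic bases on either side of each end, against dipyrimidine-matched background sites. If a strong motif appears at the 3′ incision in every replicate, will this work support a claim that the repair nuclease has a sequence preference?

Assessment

A read's end marks the incision only if nothing has altered it since. Excised fragments begin at roughly 24–32 nucleotides, bound to the repair factor TFIIH, and are shortened by cellular nucleases after release. After an hour, a damage antibody will collect both fresh and partly degraded molecules, and a 20–30 nucleotide window admits both. Any 3′ trimming that pauses at particular bases, or near the dimer, would create a motif at a position the repair nuclease never cut.

Library construction then selects among those ends. Ligation efficiency depends on terminal bases and pairing with the adapter, so some fragments are reproducibly favoured. Genomic bases beyond the end might seem immune, since they were never in the fragment, but ends can also move during amplification. A proofreading polymerase can shorten primers, and a primer pairing with an adapter-like stretch inside an insert can yield a truncated copy. After adapter trimming, that copy maps perfectly, with an adapter-like motif just beyond its apparent 3′ end. How often this would happen here is uncertain.

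The lesion itself imposes pyrimidines a short distance from the incision, but the matched background should largely handle this if spacing is preserved. Sampling noise is negligible at thirty million reads. Neither point addresses altered or selected ends, however. Replicates share the same enzymes, deduplication cannot restore missing molecules, and the unirradiated control contains almost no excision products on which these biases could act.

As designed, the work would very probably support only a reproducible motif at recovered fragment ends, with a real risk that it arose after incision. Before attributing it to the nuclease, pass synthetic fragments of known length with randomised ends through the same ligation, amplification and trimming, looking for enrichment and adapter-like truncation. Also confirm the motif in full-length, TFIIH-bound fragments collected shortly after irradiation. A motif that persists in those fresh products and exceeds the synthetic bias would make an incision preference a defensible claim.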